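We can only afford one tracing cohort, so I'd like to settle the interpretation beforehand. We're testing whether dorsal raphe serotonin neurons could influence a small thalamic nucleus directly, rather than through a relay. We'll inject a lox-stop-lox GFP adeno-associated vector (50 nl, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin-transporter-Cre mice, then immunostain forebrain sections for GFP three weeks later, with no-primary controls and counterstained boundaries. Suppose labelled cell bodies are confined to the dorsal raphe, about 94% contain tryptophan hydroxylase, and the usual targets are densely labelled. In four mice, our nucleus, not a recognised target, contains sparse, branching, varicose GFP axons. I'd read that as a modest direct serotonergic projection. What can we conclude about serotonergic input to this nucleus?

I first need to know whether these axons come from the raphe. Labelled cell bodies are confined there, and adult injection avoids recording developmental transporter expression in thalamic neurons. Appreciable transfer of this GFP label across a relay should also have produced cell bodies elsewhere. Branching and varicosities favour a terminal field over passing fibres, while the counterstain and no-primary controls address boundaries and secondary antibody background.

Next, are the parent cells serotonergic? The 94% sounds reassuring, but it describes cell bodies at the injection site, and I am applying it to a few axons somewhere else. If, say, 2,000 neurons are labelled, about 120 lack detectable tryptophan hydroxylase. A handful of those could supply this whole sparse field. Dense labelling of the usual targets shows that the majority were traced well, but cannot tell me which cells reach an unexpected one.

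Could the 6% simply be staining failures? Some could, but lox-stop-lox cassettes can leak without Cre, and this injection delivers 250 million particles. Immunostaining can then make weakly expressing axons conspicuous. A no-primary control cannot catch that, because the GFP is real. Seeing axons in four of six mice doesn't settle it either, since the same vector could label the same non-serotonergic neighbours each time.

I therefore need to identify the axons themselves, which requires no second cohort. I would co-stain sections through the nucleus for GFP and serotonin transporter, checking overlap within individual fibres in confocal stacks, with a usual target as the positive reference. Double labelling would support a modest direct serotonergic projection, though not functional influence.

On GFP alone, I can conclude only that dorsal raphe neurons probably send a sparse projection of unknown transmitter identity. I would run the cohort with that co-stain and call the input serotonergic only if those axons carry the marker.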